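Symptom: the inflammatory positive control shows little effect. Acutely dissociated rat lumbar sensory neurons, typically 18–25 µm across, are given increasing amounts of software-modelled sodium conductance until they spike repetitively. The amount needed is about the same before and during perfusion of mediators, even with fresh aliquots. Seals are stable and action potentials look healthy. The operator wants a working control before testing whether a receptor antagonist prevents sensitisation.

The likeliest cause is cell selection. Neurons this small begin close to repetitive spiking, so even active mediators can lower their threshold only slightly. Medium–large neurons begin higher and end at a similar level. Expect them to fall by around half to two-thirds, while a modest fall in small cells is easily lost in the scatter.

Correct the assay in this order.

1. Switch to somata larger than 30 µm. Accept those that spike transiently at baseline and can be converted by added conductance. Some will make the clamp unstable first, so plan spare recordings. Do not pool them with the small cells.
2. Use one temperature and one channel model throughout. Offset the depolarisation caused by mediators so that every test starts at −65 mV.
3. Apply two-second steps to determine rheobase within 50 pA. Recheck it after each conductance increment, and stop when it elicits more than three spikes. Two or three can occur erratically in transient cells. Do not substitute ramps or a fixed strong step.
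4. Normalise that conductance to capacitance to get g*. Redo the whole search during mediator perfusion, recording zero for any cell that no longer needs added conductance.
5. Take Δ = g*(before) − g*(during), including the zeros, which would break a log ratio. Account for baseline when comparing antagonist with vehicle.

To verify the repair, run vehicle cells with mediators and time controls without them. Look for a shift of roughly 0.15–0.2 nS/pF with NaV1.3-like kinetics, though this guide value has little data behind it. Unchanged rheobase or input resistance does not mean the mediators failed. Use your own mean and standard deviation in n = 16 × (SD/(fΔ))² to find the cells per group for detecting fractional block f with 80% power at the 5% level.

If the antagonist's receptor is restricted to small neurons, stay with them and increase the sample or change the readout.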